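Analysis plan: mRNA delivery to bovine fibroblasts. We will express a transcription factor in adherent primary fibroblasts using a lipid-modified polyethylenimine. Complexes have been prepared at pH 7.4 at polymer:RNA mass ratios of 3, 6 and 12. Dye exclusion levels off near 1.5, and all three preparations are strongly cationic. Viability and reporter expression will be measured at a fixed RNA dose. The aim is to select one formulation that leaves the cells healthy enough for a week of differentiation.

Measure particle diameter at every ratio, especially ratio 3, before predicting viability. We will use dynamic light scattering after the actual complexation time and again after dilution into culture medium.

Selecting the least polymer that binds the RNA would be unreliable, because dispersion can require more polymer than binding. Even with nearly complete encapsulation and a zeta potential above +40 mV, a low ratio can form micron-sized aggregates. These probably settle onto cells, increasing both expression and toxicity.

Any aggregating ratio will be remade at pH 5.4, with polymer and RNA amounts unchanged, to increase amine protonation. Buffer-only and polymer-only wells will serve as controls. Smaller particles together with restored viability will implicate aggregation, although pH may also alter other properties. If all preparations are dispersed, we will examine free polymer as the source of any toxicity.

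Only dispersed, well-tolerated preparations will advance, ranked by differentiation. We will prefer raising the ratio to acidic mixing, which can reduce delivery. Evidence across carriers and cell types is thin, so thresholds will come from our own measurements.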